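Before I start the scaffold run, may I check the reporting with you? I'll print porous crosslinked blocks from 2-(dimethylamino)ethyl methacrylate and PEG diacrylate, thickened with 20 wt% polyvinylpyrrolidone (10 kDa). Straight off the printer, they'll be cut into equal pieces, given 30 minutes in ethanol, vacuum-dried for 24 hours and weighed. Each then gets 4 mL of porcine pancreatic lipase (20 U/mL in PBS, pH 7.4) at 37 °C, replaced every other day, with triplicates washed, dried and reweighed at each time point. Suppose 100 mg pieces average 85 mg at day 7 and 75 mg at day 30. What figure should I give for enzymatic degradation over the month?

The arithmetic gives 25% mass loss, but I can imagine getting tight triplicates and a smooth curve with completely inactive lipase. Working backwards, I reach the starting weight, which counts everything left after the ethanol wash as degradable scaffold.

About a fifth of the formulation is polyvinylpyrrolidone, which is water-soluble and has no polymerisable groups to build it into the network. Ethanol dissolves it too, but 30 minutes is unlikely to extract a 10 kDa polymer from much beyond the surfaces of crosslinked struts. Days of swelling in warm buffer should release far more. That could account for up to roughly 20 mg per piece, and without a post-cure there may also be unreacted diacrylate and oligomers. Together these could explain most or all of the 25 mg. Losing 15 mg in the first week and only 10 mg over the next 23 days fits extraction well, though it doesn't prove it.

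I also wonder about hydrolysis by the buffer alone. The acrylate ester crosslinks can cleave, possibly helped by the tertiary amines. I expect this to contribute less than leaching, since several bonds generally have to break before a fragment escapes, but even a few milligrams could rival the contribution of a lipase with poor access to the network. I therefore can't simply subtract 20% or credit the loss after day 7 to the enzyme.

I would report 25% total dry mass loss in lipase solution at day 30, probably mostly leaching, and give no enzymatic figure from this design. Before starting, add matched pieces in PBS without lipase, with identical medium changes, water rinses and drying, and ideally pre-extract all pieces to constant dry weight. The enzymatic figure is the extra loss over those controls. If they lost 22%, for example, it would be only 3 percentage points.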